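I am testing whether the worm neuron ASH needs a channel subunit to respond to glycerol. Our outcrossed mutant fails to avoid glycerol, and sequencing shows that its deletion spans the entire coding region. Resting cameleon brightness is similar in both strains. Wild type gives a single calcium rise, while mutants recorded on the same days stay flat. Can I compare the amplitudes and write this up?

A hasty verdict that you need another allele would overlook what you deleted. That concern arises with promoter mutations, which can disrupt behavior yet leave gene function in the imaged cell. Your strain has no coding sequence left, so it is already a null. Go ahead and calculate (Rf − R0)/R0 per animal, using the YFP/CFP ratio before glycerol as R0 and during the response window as Rf. Compare the genotypes and report that the response requires the subunit. Claiming that it acts within ASH would take cell-specific rescue.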